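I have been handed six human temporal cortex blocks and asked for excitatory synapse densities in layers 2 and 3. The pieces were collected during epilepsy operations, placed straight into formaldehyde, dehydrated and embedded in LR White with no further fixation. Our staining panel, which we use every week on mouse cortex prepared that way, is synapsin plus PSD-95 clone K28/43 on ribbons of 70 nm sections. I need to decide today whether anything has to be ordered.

These counts arise when an antibody binds its epitope at the surface of a resin section and the resulting spot lines up with a presynaptic partner. A synapse whose epitope is unavailable goes uncounted, so I should think about what has happened to the tissue.

K28/43 has two known weak points in resin. In autopsy cortex it gives almost no specific signal, which looks like enormous synapse loss. After osmium it gives dense nonspecific labeling. Either history would send me to test sibling clones on the blocks themselves, beginning with K28/77 for autopsy material.

My pieces went from the operating room into fixative, and they never met osmium. K28/43 labels surgical human cortex prepared like this well, so there is nothing to order and no reason for a clone screen.

I will stain with the usual panel and make the usual checks that puncta continue through at least two sections, sit beside synapsin and stay out of nuclei. Then I will exclude lipofuscin, count the pairs and divide by the imaged volume.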